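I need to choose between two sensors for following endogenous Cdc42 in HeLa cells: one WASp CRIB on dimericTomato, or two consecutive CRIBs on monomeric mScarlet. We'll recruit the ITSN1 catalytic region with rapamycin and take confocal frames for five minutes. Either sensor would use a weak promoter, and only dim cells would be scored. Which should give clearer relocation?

The usual fear is that surplus sensor will drown the response, but the weak promoter and dim cells take care of that.

What differs is how each design gets two binding sites. Placing copies side by side may reinforce incidental contacts along with the intended one, until a probe sticks without its signal. For WASp, the incidental contact is probably with membrane phosphoinositides, though that is untested. The direct tandem does give a rim in resting HeLa cells, even under a weak promoter. I could misread that as basal Cdc42 activity, and would probably have less movement left to see.

I couldn't have deduced that pairing through the tag behaves better, but it does: it partly prevents the rim, as does putting the fluorescent protein between two domains. I'll take dimericTomato–CRIB, expecting the cytosol to dim by about 30%, twice what a lone domain gives. Since the protection is partial, I'll first compare resting cells with cells expressing free fluorescent protein. Then I'll calculate depletion as 100 × (1 − after/before), using background-corrected intensities.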